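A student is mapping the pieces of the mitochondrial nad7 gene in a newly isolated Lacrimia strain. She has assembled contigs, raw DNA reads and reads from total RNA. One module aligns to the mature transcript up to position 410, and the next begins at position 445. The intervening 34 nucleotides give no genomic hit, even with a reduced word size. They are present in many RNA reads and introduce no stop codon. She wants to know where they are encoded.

Question 1. Do these observations establish a separate 34-nucleotide module?

They do not. Diplonemid mitochondrial modules can carry tightly packed A-to-I and C-to-U edits at their ends. An aligner stops where the mismatches become dense, and even short search words may find no seed there. The edited end of a known module would show the same coverage and open reading frame as a new module.

Question 2. What should she do first?

She should test whether the two neighbours continue into the gap. Working in transcript orientation, she takes about 50 genomic bases following the upstream match and 50 preceding the downstream match. She replaces G with A and T with C in these and in the cDNA, then extends inward from both sides without gaps. One neighbour may supply everything, or each may supply part.

Next she restores the letters and requires every difference to be genomic A with cDNA G, or genomic C with cDNA T. At equal base frequencies, the chance of a recoded match of length L is 0.5^L. That is one in eight for three bases but about one in a million for twenty. A T run left at the junction may consist of appended uridines, which can number up to about 50.

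Question 3. How should she record and verify the outcome?

If the flanks fit, she enlarges the existing modules without adding one, lists substitutions and appended uridines separately, and flags bases of ambiguous origin. She remaps RNA with an editing-tolerant aligner, excludes variants using DNA reads, and seeks precursors linking the stretch to both the module body and its unprocessed flank. The edited protein should generally resemble its homologues more closely. Glyoxal treatment, RNase T1 cleavage and primer extension can confirm inosines.

If neither flank fits, she searches all contigs and raw DNA reads in the reduced alphabet. A real short module is still possible, but the stretch remains unassigned until its source is found.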